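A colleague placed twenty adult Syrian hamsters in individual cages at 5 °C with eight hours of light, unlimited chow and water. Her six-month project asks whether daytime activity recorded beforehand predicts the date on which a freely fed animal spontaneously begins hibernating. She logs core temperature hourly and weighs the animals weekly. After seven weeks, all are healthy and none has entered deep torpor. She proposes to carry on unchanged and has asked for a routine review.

Her plan is sound. Generous feeding becomes an obstacle when the aim is simply to obtain hibernating Syrian hamsters quickly. In that case, three weeks of cold and short days followed by an approved reduction to 10, 5 and then 3 g of food daily can bring onset forward from about three months to one.

Here, the date of spontaneous onset under free feeding is the outcome itself. The wait is what she is measuring, and she has six months for it. Rationing would impose a trigger and could erase the individual differences she hopes to explain. Seven weeks without torpor is unremarkable under her conditions.

She should keep the food, lighting and temperature as they are and leave the hoards in place. She should record each animal's first deep bout and note separately whether it rewarms unaided and continues cycling. Once torpor appears, daily breathing checks are needed, with immediate veterinary help if breathing cannot be detected. Animals that never start should remain in the analysis as censored observations.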